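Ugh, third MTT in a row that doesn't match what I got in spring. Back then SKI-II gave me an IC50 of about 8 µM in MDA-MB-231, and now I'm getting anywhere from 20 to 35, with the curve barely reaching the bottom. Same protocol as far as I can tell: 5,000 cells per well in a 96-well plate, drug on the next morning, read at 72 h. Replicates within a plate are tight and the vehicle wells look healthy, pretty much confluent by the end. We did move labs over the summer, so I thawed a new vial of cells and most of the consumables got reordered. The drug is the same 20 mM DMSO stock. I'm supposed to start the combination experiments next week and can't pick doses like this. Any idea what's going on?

My best bet is a new FBS lot, if serum was among the reorders. SKI-II is lipophilic, so serum binding affects the free dose, and lots also differ in growth factors and S1P. I'd consider these causes, in order:

- The serum changed. Borrow some of the spring lot if you can, or reserve one good lot and re-establish the IC50.
- The stock lost strength through thawing, water uptake or precipitation during the move. Make a fresh one and freeze single-use aliquots.
- The new cells grow faster. Confluent controls plateau while treated wells catch up, inflating the IC50, so seed to finish at 70 to 80% confluence.

You can separate these in one run. Compare old and fresh drug at 2,500 and 5,000 cells per well, in current and spring serum, with matched vehicle controls and DMSO. If the old serum is gone, try another lot. Whichever change restores potency is your likely culprit. Check the top doses for crystals, since precipitation could explain the shallow bottom, and confirm that the formazan dissolves fully.

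Send a mycoplasma test now, and if nothing restores the curve, thaw an earlier vial and check its identity. You don't need to recover exactly 8 µM to proceed. Run combinations at 0.25, 0.5, 1 and 2 times your current IC50, solubility permitting, with single-agent curves on every plate.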